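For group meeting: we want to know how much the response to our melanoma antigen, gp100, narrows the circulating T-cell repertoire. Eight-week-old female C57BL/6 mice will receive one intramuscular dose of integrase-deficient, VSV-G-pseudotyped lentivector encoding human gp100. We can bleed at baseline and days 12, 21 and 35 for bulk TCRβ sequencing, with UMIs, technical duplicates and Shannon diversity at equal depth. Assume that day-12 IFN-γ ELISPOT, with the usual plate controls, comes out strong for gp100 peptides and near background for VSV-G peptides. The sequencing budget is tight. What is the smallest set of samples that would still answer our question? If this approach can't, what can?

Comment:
Our cheapest option looks like sequencing baseline and day 12, near the expected peak, and dropping the later bleeds. Before settling there, we should consider whether a fall in Shannon diversity between those samples could be assigned to gp100, because the index registers expanded clones whatever they recognise.

Small bleeds can look narrow simply because they contain few T cells, but UMIs, equal depth and duplicates should expose or limit that. Ageing hardly matters over twelve days in young adult mice. Tolerance might have left us with little to measure, but human gp100 differs from the mouse protein, and our strong ELISPOT shows that priming worked.

The rest of the injection is harder to dismiss. The quiet VSV-G wells count against one competing antigen, as measured by IFN-γ. Our particles also deliver Gag and Pol proteins, which integrase deficiency does not remove, and probably carry human producer-cell proteins and serum components. None of those was tested. Vector-induced inflammation could also shift the proportions of naive and activated cells in blood. We could therefore get exactly this ELISPOT result with a substantial part of the narrowing unrelated to gp100. It may well be that gp100 dominates, but we are asking how much it contributes, and additional time points from the same mice cannot separate the causes.

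We need a comparison group given the same vector without an expressed antigen, prepared alongside ours and matched for particle dose. With inbred, age-matched mice randomised across cages, the day-12 difference between groups estimates the narrowing added by gp100 without requiring baseline sequencing. Days 21 and 35 address persistence, which we can leave aside.

We will therefore sequence day-12 blood from five gp100 mice and five empty-vector mice, giving ten samples, or twenty libraries with duplicates. We are confident in the comparison, though less sure that five per group will resolve a small effect, so we will freeze baseline blood in case variation between mice obscures it.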